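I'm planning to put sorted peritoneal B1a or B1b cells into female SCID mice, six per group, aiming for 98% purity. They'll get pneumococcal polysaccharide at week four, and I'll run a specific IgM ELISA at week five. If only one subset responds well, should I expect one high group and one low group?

Best answer: Your purity figure describes day zero, but your ELISA describes week five. Whenever cells have that long to multiply or change, groups that started distinct can converge.

In this system, B1a recipients can develop a sizeable B1b population, possibly from contaminants or from cells losing CD5. B1b recipients tend to stay as sorted. So if B1b cells are your responders, you might get two high groups and wrongly call the subsets equivalent. Reports are mixed, so find out in your own mice.

At the final bleed, take a counted lavage from each animal. Gate B1 cells without CD5, then split them on CD5 and calculate both absolute numbers. Plot specific IgM against B1a count and separately against B1b count, with a symbol for each transfer group. Look for trends within groups, and don't normalize to total B cells, which lumps the subsets together again.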